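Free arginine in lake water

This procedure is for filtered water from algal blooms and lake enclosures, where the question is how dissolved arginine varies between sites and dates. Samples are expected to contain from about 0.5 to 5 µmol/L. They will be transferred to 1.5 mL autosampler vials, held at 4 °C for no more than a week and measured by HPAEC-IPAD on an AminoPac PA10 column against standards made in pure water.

1. **Use polypropylene vials for every sample, standard and blank.** This step matters most. New glass looks clean, but unwashed it adds a peak in the early position where arginine elutes. Expect about 0.6 µmol/L of false arginine straight away and around 2.4 µmol/L after a refrigerated week, which exceeds the true level in many of these samples. Water in polypropylene gives only a slight negative response that does not drift over that time.

2. **Prepare paired blanks before using any glass.** Fill glass and polypropylene vials with pure water. The behavior is known for a single supplier's vials and inserts, so other brands, lots and deactivated glass have to be judged on their own blanks.

3. **Inject the blanks fresh and after the longest holding time.** The peak grows during storage, so a fresh blank understates what a stored sample contains. Subtracting it would leave older samples looking richer in arginine.

4. **Run a 0.5 µmol/L standard alongside.** This marks arginine's position and shows how large any blank peak is relative to the lowest sample. If the glass gives no peak there at either time, it does not add this bias and may be used.

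5. **Replace or wash glass whose peak is large enough to matter.** Polypropylene is the simpler choice. Where glass is required, soak it in detergent for 12 hours, rinse it thoroughly with pure water and dry it at 80 °C. This removes the peak from freshly filled blanks.

6. **Repeat both blanks after washing.** There is no assurance yet that washed glass stays clean while samples stand in it.

7. **Report only from containers that pass.** Do not subtract the typical figures in step 1, since your vials may differ. If dilute samples have stood in glass that fails, rerun portions kept in polypropylene or collect again.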